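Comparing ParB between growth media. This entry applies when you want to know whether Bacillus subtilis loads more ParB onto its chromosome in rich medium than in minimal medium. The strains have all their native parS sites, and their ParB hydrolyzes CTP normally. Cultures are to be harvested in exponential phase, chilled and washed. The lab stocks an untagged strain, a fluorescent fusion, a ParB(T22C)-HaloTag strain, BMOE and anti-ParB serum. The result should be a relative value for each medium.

The usual approach is to cross-link the T22C gate and call the dimer fraction "loaded ParB", but in chilled cells that fraction does not report loading. Normal ParB gives a barely detectable dimer even while it forms bright foci and is enriched near parS. Both media could therefore appear to support almost no loading.

1. Keep hydrolysis-proficient ParB. E78Q and E111Q give strong dimers, but the signal falls only mildly without the eight strong parS sites. These mutants also have fainter foci and less enrichment at parS, so their stronger bands would mislead you.

2. Perform ChIP on the untagged strain from each medium with anti-ParB serum. This avoids tag effects, such as the mild loss of enrichment caused by an mScarlet fusion.

3. Run qPCR at parS, on flanking DNA and at a distant locus. Divide ChIP by input at each position, then compare with the distant locus. These positions show binding at the site, spreading and background.

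4. Image foci in the fusion strain in both media. This checks localization independently of the serum. Both methods report local enrichment, so do not describe the result as all DNA-bound ParB.

5. Check peak widths by ChIP-seq before comparing totals, because a lower peak may also be broader. If widths differ, first try summing background-subtracted signal over each whole enriched region, as a relative measure only.

6. Reserve cross-linking for questions about gate closure. Treat chilled, washed ParB(T22C)-HaloTag cells with 0.5 mM BMOE for 15 minutes on ice, quench, label and run SDS-PAGE. Divide the dimer band by total ParB signal. Run a separate E279C strain as a positive control, and fix the chemistry if it fails. The value may not match the gate's state in growing cells.

For the comparison of media, report ChIP enrichment supported by the images.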